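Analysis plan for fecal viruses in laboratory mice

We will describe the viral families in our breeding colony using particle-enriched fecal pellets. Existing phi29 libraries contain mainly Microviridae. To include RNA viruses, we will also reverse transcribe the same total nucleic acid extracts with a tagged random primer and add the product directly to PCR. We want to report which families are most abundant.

Tagged reverse transcription followed directly by PCR recovers single-stranded DNA viruses without separate second-strand synthesis, possibly because the enzyme copies DNA and leftover primer adds the second tag. We therefore expect Microviridae to remain about as dominant as with phi29. Because results are mixed across laboratories and may not extend to mice, we will check this within each extract. Agreement could reflect a shared bias, so before ranking families we will measure the leading Microviridae and double-stranded phages by quantitative PCR on unamplified material.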